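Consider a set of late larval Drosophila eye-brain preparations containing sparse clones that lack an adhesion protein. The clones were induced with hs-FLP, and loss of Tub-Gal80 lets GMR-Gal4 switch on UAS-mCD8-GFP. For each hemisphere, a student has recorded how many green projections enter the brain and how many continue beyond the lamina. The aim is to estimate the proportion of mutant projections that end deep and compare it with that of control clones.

Two sources feed these counts. Clones supply n projections, of which k pass the lamina. Bolwig's nerve, which serves larval vision, supplies another bundle because it expresses GFP in spite of Gal80. It also ends beyond the lamina.

Across H intact hemispheres, with the nerve counted once in each, the totals are therefore N = n + H and K = k + H. The obvious ratio K/N is inflated, and the desired proportion is

k/n = (K − H)/(N − H).

As n approaches zero, K/N approaches one. A clone-free animal would appear to send every axon too deep.

Dissection can tear the nerve away, so make the correction by identifying it in each image. Exclude the bundle that traverses the disc and stalk to the larval optic neuropil without a disc soma. Retain only axons traceable to labeled disc cells, separate the normally deep R8 axons using nuclear Senseless, and process controls identically.

The extra term rests on sparse, qualitative evidence. Test it in unshocked larvae of the same genotype, where clone-free samples should give N = K = H.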